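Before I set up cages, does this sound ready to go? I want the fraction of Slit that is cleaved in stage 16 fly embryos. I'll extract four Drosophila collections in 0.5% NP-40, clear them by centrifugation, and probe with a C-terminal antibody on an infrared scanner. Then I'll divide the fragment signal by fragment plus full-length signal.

Your ratio assumes that two different molecules make it from tissue to membrane equally well. Cutting a secreted protein can change how readily its parts dissolve, and a mild extraction then changes their proportions. Any C-terminal Slit preferentially left in your pellet would push the estimate down, possibly to zero, however closely the four collections agreed.

Do a pilot first, because a faint or absent C-terminal band can't by itself quantify cleavage. The fragment can show clearly at about 80 kDa in NP-40. In other hands it is rarely detectable in Triton and emerges at about 40 kDa after collagenase. The reason is unknown and the buffers haven't been compared directly, so your choice of detergent is no guarantee.

Look at both sizes, verifying any 80 kDa band against amontillado protease mutants, where it almost disappears. Probe for the 150 kDa N-terminal fragment as separate evidence of cleavage. Next, blot a hot SDS extract of the pellet and the medium from gently dissociated embryos. If the lysate lacks both C-terminal bands, test for matrix retention: add 2 µL of 10 mg/mL type VII collagenase to washed cells in 20 µL of PBS, leave for 20 minutes at room temperature, and compare supernatant and pellet with an enzyme-free sample. Call your ratio the steady-state cleaved fraction only after showing comparable recovery and detection of both forms.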